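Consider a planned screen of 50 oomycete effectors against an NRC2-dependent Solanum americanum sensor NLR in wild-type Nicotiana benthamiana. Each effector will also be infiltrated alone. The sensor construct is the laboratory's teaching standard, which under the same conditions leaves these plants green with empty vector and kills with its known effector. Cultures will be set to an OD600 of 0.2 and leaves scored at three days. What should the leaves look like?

Some effectors may be toxic in themselves, but the effector-only spots will identify them. A subtler matter is that the receptor relies on partners from another species, an arrangement that can produce a response with nothing to respond to. When a foreign sensor activates N. benthamiana's NRC helpers in this way, every spot containing it dies, and the remedy is nrc2/3/4 plants with a quiet donor helper.

For that to happen, however, the sensor must kill without an effector. This construct, in these plants, does not, and its response to the known effector shows that the resident helpers serve it properly.

Expect mostly green spots, a dead positive control, and possibly a few new hits. Run the screen in wild type as planned, and count as candidates those effectors that kill reproducibly with the sensor but not alone.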